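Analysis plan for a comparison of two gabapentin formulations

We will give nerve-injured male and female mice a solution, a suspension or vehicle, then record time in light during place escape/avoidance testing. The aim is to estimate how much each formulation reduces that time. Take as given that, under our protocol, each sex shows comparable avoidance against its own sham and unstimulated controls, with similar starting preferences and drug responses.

Pooling could dilute a treatment effect when one sex lacks a measurable rise toward the light, as can happen in nerve-injured C57BL/6J females. That would call for comparing treatments only where vehicle animals rise, leaving the other sex inconclusive.

Here, both sexes have comparable avoidance to reduce, and the controls distinguish it from exploration or habituation. Their starting preferences and drug responses also agree.

We will therefore average time in light across sexes and report each formulation's difference from vehicle, and from the other formulation, with confidence intervals.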